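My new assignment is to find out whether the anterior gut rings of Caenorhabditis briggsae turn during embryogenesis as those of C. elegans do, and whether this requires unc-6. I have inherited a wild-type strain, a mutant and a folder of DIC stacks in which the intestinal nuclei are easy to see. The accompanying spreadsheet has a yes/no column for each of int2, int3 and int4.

I could fill that sheet from the nuclei, but what would a dorsal/ventral pair prove? In C. elegans, nuclei can take those positions while their cells stay left and right, so a nearly universal defect looks slight. I could wrongly conclude that C. briggsae hardly needs netrin. I don't know how often nuclei mislead in this species, and can only find out by seeing nuclei and cell outlines together.

So I need an intestinal membrane label, plus a general one in another colour. I will reslice across each ring and draw the midline from the ventral neurons to the hypodermis between the dorsal muscles. A yes requires both cell boundaries to move the same way around the gut, leaving one cell above and one below. Boundaries still at the midlines get a no, and a single wandering edge is insufficient.

A backward turn also leaves stacked cells, so I will follow the right cell from before rotation, roughly every eight minutes. I must establish timing and direction in wild-type C. briggsae first, since neither is guaranteed to carry over.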